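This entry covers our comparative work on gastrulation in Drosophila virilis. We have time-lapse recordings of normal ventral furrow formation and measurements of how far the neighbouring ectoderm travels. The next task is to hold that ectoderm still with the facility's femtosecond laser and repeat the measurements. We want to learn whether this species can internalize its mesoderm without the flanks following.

The usual first attempt is to shoot into the apical cytoplasm. In D. melanogaster, however, spots just 2–5 μm beneath the surface restrain tissue briefly and then give way, whereas spots at the epithelium–vitelline membrane interface last through invagination. That is practical experience from one species, so recalibrate here.

1. Begin with the melanogaster settings as a reference: 1,030 nm, 50 MHz, 40 ms and about 200 mW at the filled back aperture of a 1.1 NA water objective.
2. **Place the focus on the interface.** The bond presumably forms by fusing cells to the membrane, so depth decides whether it lasts.
3. Mark an anterior–posterior row on each flank, adjusting focus as you go, because curvature carries the interface out of plane.
4. Record until invagination would normally be complete. Early stillness proves little, since the flanks may not yet be under much pull.
5. Inspect a kymograph across every row. Renewed ventral movement signals detachment, after which internalization cannot show that flank movement is dispensable.
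6. If rows detach, revisit depth first, because a few micrometres change the outcome.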